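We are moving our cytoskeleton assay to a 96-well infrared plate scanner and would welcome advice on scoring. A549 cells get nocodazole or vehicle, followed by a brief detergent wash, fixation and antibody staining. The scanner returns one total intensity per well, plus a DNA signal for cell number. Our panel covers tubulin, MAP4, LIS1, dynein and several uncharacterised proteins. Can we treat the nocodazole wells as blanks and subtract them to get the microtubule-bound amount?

Those wells cannot serve as blanks, because the drug also changes the signal outside microtubules. Your scanner adds up everything that survives detergent, nuclei included, just as a blot of the residue would. Nocodazole can increase retained dynein, LIS1, dynactin and BICD2, apparently through recruitment to the nuclear envelope. Your subtraction could then assign a negative bound amount to a true binder.

Take your blank from wells without primary antibody. Divide each corrected intensity by its DNA signal, then calculate log2(nocodazole/vehicle) across replicate wells. Accept a plate when tubulin and MAP4 fall, and keep dynein and LIS1 out of both normalisation and quality control.

Read each score as the balance of arrivals on other structures and departures from microtubules. Negative scores suggest microtubule association and positive scores suggest relocation. Neither zero nor a positive score excludes binding.

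Evidence for the bulk increase comes from one human line, so establish its size in yours. Put a companion plate under a microscope, with both treatments in extracted and unextracted wells, and check the edge of the nucleus for every protein that scores positive.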